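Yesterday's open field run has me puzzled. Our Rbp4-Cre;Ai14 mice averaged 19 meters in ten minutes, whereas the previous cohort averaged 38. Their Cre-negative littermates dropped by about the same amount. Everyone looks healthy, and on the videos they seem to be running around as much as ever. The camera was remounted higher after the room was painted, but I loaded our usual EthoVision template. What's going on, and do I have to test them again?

This is almost certainly a calibration error, and you shouldn't need to retest. With the camera higher, the arena covers fewer pixels, but the template still applies the old centimeters per pixel, so every distance shrinks by the same factor. That fits both genotypes dropping equally while looking as active as ever.

1. Check the scale by comparing the arena floor's width in pixels in an old video and yesterday's. It should now be about half as wide if this explains the whole drop. The old arena outline should also be visibly too large.
2. Back up the experiment, then create new arena settings using a background image from yesterday's video. Calibrate against the measured floor width, since using the top of the walls gives the wrong scale.
3. Redraw the arena and zones. Center time will have been wrong too, as will speed and any measures based on speed thresholds.
4. Adjust the detection settings, especially minimum subject size, because the mice now look smaller. Then retrack the saved videos with the same sample rate as the previous cohort and equivalent smoothing.
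5. Play back a few tracks to confirm that they follow the mouse into the corners, with no more than about 1% of samples missing.

If the scale change explains only part of the gap, look for lost tracking under the repainted room's lighting, a minimum distance filter discarding small steps, or a changed frame rate. If retracking isn't possible, multiply distances by the old pixel width divided by the new one for a good approximation, although this won't repair zone measures. Don't derive the factor from the cohort means, which could really differ.

Retesting would give you a worse comparison, because mice usually explore less on a second exposure. Save the corrected template under a new, dated name, and film a ruler on the arena floor at the start of each testing day so that every run has its own scale.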